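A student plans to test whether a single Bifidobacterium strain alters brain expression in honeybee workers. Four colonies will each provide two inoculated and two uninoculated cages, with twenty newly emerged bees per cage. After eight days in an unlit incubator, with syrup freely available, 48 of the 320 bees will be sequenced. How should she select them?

Notice that the design fixes how long the animals have lived and leaves open how far they have developed. Wherever fast and slow developers are sampled together, their proportions can differ between groups by luck, creating a false effect or burying a true one.

Here the fast developers are workers that turn forager-like inside the cage. They may make up none of one cage's sample and over half of another's. Since state can involve roughly ten times as many brain genes as microbiota treatment, a few extra among the inoculated bees could make the strain appear to activate a foraging programme.

She should therefore type the bees before selecting any. She randomly collects perhaps eight per cage, plus reference nurses and returning pollen foragers from the hives. She records body and gut weights, scores hypopharyngeal glands blind, and freezes the brains. Each unwashed, gutted abdomen is extracted in hexane for ten minutes, and the extract concentrated to about 100 µL for GC–MS. Hydrocarbon clusters are labelled by the references, and forager-like bees should average lower weights and gland scores. Provided inoculation has not shifted the proportions, she chooses 48 brains by a preset rule: balance the states across treatments, or use only the commoner state if the other is scarce.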